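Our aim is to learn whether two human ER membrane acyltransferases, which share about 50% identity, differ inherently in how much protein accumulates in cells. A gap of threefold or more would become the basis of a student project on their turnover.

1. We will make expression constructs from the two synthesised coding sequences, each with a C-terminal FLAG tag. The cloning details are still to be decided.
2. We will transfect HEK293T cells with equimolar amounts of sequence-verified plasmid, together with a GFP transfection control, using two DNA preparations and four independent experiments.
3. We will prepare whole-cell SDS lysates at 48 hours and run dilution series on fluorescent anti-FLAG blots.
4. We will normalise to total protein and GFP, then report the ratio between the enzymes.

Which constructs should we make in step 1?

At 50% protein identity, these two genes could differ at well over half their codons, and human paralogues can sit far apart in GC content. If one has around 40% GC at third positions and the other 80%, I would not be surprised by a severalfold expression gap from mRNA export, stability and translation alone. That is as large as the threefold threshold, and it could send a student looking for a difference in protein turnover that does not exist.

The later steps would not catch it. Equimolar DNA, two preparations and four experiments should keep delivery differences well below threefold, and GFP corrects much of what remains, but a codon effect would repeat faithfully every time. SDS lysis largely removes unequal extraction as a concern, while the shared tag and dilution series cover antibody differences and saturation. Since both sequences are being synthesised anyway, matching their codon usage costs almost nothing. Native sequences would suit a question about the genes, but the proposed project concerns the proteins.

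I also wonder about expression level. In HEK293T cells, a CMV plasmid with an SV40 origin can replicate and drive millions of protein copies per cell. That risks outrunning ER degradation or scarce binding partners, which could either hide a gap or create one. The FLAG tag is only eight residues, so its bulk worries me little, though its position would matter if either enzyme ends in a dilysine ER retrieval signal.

Would the ratio survive a change of vector, then? An inherent difference should, and a single backbone cannot show that, however moderate its promoter. Each vector also contributes a 5′ untranslated region, which can fold differently with each coding sequence and alter translation or message stability. Matching codon usage still leaves two quite different RNAs, so there is a risk that an identical leader holds back only one of them.

I would make four constructs by placing both recoded genes in two backbones with different 5′ untranslated regions. Both backbones would have a moderate promoter and no SV40 origin to limit overload. The Kozak sequence, linker and FLAG would stay the same throughout, with the tag moved on all four only if either tail carries a retrieval signal. I would then compare the enzymes within each backbone on the same blots. A gap confined to one backbone would be reported as dependent on the construct, while a threefold gap favouring the same enzyme in both would justify testing turnover.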